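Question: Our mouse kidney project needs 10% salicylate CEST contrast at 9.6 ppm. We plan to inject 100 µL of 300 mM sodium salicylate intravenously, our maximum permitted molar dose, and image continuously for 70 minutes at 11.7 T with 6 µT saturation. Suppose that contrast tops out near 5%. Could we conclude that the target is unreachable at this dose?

Best answer: A missed peak is the common objection, but 70 minutes of continuous imaging covers it.

The weak point is taking direct administration of the signalling molecule as the best possible case. Tissue signal also depends on distribution, and a rapidly converted precursor may deliver more of that molecule than an injection of the molecule itself.

Your 5% would describe sodium salicylate alone, and you could abandon a workable project over it.

Aspirin gives no contrast until hydrolyzed, but that takes minutes in a mouse. At the same molar dose, its DL-lysine salt gives faster-rising kidney contrast of roughly 15%. Improved delivery is the suspected cause, and the number is provisional, so verify that it clears your threshold.

After confirming tolerability at about 240 mg/kg of aspirin, inject 100 µL of fresh 300 mM aspirin DL-lysine. Keep the acquisition unchanged, and base your decision on baseline-subtracted contrast at 30–40 minutes, when both agents peak.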